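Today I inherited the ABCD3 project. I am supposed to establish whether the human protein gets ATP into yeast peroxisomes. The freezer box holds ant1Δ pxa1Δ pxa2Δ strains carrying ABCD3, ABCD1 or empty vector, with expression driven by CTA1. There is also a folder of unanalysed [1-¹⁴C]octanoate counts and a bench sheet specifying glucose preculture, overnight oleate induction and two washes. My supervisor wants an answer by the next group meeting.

What else will ABCD3 be carrying in these cells? Feeding oleate gives it oleoyl-CoA, a good substrate that seems to compete with ATP. I therefore couldn't trust a negative in that folder, even with the washes. Nor would a good ABCD1 signal reassure me, since its preference for longer chains lets it work on oleate.

I need fresh cultures on ethanol. I will lose some induction, but CTA1 stays active and enough β-oxidation remains.

I'll allow at least 24 hours in selective 0.5% glucose, then grow all three strains overnight at 28°C in buffered 2% ethanol medium with no fatty acid added. I must check our stock for Tween 80, which would bring oleate back in.

After an hour with 10 µM labelled octanoate, I'll calculate (labelled CO₂ + acid-soluble products) / (time × cell number) and compare ABCD3 with ethanol-grown vector.

Competition is still an inference, so I'll see whether oleate in duplicate flasks narrows the gap. A gain could also reflect CoA supply, so I'll book the reader for peroxisomal ATeam measurements.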